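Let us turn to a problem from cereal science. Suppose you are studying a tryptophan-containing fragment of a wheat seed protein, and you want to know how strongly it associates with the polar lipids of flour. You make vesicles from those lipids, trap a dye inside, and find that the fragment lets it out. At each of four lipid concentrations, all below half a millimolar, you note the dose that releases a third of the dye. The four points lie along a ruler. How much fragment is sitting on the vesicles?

You will be tempted to fit P = x(L + W/K), where P is total peptide, L is lipid and W is water concentration, then call x the bound peptide per lipid and K the partition coefficient. But both are apparent values. That K can be several times what tryptophan reports, perhaps because dye escape involves irreversible events after binding. The evidence is slim, so for wheat you would have to compare the two yourself.

Instead, count what remains in solution. Repeat your incubations without dye, excite at 280 nm, and subtract the spectra of vesicles alone. A known concentration of fragment in buffer gives a band near 355 nm, which you fit with a log-normal curve. Now fit each mixture with that same shape, changing only its height, plus an adjustable second band for bound fragment, expected around 330 to 335 nm.

The free band's height relative to your reference, times the reference concentration, gives free peptide F. Then x = (P − F)/L and K = xW/F. Do this throughout your peptide and lipid ranges, because K can climb and then drop as either increases.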